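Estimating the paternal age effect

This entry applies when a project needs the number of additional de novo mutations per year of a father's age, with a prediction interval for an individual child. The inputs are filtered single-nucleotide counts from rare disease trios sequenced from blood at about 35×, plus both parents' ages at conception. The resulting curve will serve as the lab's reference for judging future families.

Do not release a curve fitted directly to the filtered counts. Regional allele loss in a parent's blood makes inherited variants look new, adding hundreds of false calls that distort the model.

1. Fit a negative binomial regression on both ages with an identity link, so coefficients are mutations per year.
2. Flag high studentized residuals at P < 0.05/N, using a t distribution with N − 3 degrees of freedom for N trios. This allows for multiple testing.
3. Plot each outlier's calls by position, because these false calls cluster.
4. Within clusters, calculate each parent's ratio of heterozygous to homozygous genotypes and look for low-level alternate reads. Exclude trios whose cluster coincides with a parental drop, as those calls are probably inherited. Expect this in roughly half of extreme outliers.
5. Inspect the other outliers' reads and remove poor-quality trios. Do not discard on count alone, since most of these are true hypermutation.
6. Refit, because the distorted model can hide a few real outliers. Take the paternal slope and prediction interval from this fit.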